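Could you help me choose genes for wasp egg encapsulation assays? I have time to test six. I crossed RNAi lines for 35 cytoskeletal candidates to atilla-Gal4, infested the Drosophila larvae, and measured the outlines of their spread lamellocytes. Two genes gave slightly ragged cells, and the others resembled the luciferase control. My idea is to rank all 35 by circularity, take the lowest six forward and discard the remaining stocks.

Keep the stocks, because that ranking may miss your best genes. Expression from atilla-Gal4 is relatively weak and begins only during differentiation. Lamellocytes form in about two days, so existing protein may outlast your experiment.

First, repeat the crosses with Tep4-Gal4 (Bloomington 76750), using two hairpins per gene. Despite its reputation as a progenitor driver, it also works in lamellocytes, more strongly than atilla-Gal4.

Run frl, Rac2 or Cdc42 RNAi alongside luciferase, and rank nothing until that positive control produces stellate cells. WAVE and Arp2/3 cannot serve, since lamellocytes keep their shape without them.

Next, recalculate circularity as 4π × area / perimeter² in Atilla-positive cells from third instars. Before dropping a candidate, stain for its protein if possible, looking for loss in lamellocytes beside still-positive plasmatocytes. This matters because the drivers have been compared by reporter brightness, not by knockdown.

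Finally, advance genes whose hairpins agree. If lamellocyte numbers drop, retest with a later driver, since a shortage of cells could itself impair encapsulation. Only the encapsulation assay will tell you whether a shape defect affects defense.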